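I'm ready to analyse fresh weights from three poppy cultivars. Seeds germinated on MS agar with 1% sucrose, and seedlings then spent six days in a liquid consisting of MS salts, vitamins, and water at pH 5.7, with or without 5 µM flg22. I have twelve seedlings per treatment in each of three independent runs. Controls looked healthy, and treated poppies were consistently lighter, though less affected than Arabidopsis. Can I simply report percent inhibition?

Yes, you can. Poppy weights become misleading when sucrose in the treatment liquid hides the effect of flg22, something a working Arabidopsis control cannot rule out. Your treatment liquid contained no sugar, and sucrose in the germination agar is fine, so no extra experiment is needed.

Calculate 100 × (1 − mean treated weight / mean mock weight) for each cultivar within each run, then report the average and the variation among runs. Read the reduction as ordinary flg22 growth inhibition. Poppy normally shows a milder effect than Arabidopsis.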